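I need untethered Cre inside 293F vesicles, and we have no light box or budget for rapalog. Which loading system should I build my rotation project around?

I'd build it around a self-cleaving intein, as CD63-intein-Cre. CD63 carries Cre into vesicles, and the intein releases it without light or drug. Use an engineered Mtu RecA mini-intein that cleaves at its C terminus, and give Cre a nuclear localization signal.

Co-express VSV-G, starting at about a tenth of total DNA, because little Cre escapes endosomes without it. Harvest at 48 hours, blot for free Cre, and titrate on loxP reporter cells. Include a cleavage-dead intein and a no-VSV-G control. If Cre is mostly tethered, change the linker or culture conditions, since cleavage may not continue after isolation.

If cleavage happens too early and loading suffers, fall back on free Cre overexpressed with VSV-G, which is simpler but packages less selectively. Order the reporter line now, and treat preps with Benzonase, since plasmid carryover can mimic delivery.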